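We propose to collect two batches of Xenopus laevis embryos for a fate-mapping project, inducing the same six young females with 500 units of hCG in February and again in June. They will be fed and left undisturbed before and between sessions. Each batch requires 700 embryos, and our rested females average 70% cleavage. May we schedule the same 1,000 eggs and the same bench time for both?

Review: Returning to the same donors raises the question of whether a later collection will work as well as an earlier one, since quantity alone doesn't establish that. In this species the concern arises with re-induction after seven days. Egg numbers hold, but cleavage probably falls, for unknown reasons, and about two-thirds of the earlier proportion is a cautious planning figure.

That allowance is for females that have recently ovulated. February to June gives these animals at least the customary three months of rest, so they enter both sessions as rested females, the very group from which the 70% estimate comes. Use that estimate both times. Schedule 1,000 eggs and equal bench time for each batch, as proposed.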